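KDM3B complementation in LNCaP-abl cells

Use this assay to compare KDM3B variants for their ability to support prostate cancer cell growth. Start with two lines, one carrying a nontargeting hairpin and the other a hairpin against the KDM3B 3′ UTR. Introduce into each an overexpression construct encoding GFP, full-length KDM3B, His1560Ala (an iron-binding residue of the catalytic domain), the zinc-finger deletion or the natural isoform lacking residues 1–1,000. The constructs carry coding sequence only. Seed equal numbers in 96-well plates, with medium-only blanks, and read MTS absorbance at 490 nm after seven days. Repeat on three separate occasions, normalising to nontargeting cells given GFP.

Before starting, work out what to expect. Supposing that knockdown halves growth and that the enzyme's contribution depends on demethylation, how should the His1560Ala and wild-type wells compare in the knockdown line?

I'll start with which proteins the cells can make. The hairpin targets the 3′ UTR, and the constructs carry only coding sequence, so endogenous KDM3B falls while both introduced versions escape silencing. Wild type should restore demethylation. His1560Ala loses a ligand for the essential iron, so it should supply the protein with little or no activity.

Could the mutant fail simply because there is too little of it? That would matter for interpretation, but it would have to fall below the amount needed for function despite being overexpressed. Replacing one iron ligand in a JmjC domain generally leaves the fold intact, so I think that is unlikely. Stability is a more serious question for the deletion and the short isoform. A blot with an antibody recognising a shared region would check them all, and poor expression wouldn't change my prediction for an already inactive mutant.

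I also wonder whether excess inactive protein could displace the remaining endogenous enzyme from chromatin. That might push growth somewhat below knockdown alone, but it would only widen the gap from wild type. The nontargeting cells given His1560Ala will help reveal such an effect.

With nontargeting cells given GFP set to 1.0, I expect wild type to bring the knockdown line back towards 1.0, perhaps a little short if not every cell expresses it. His1560Ala should stay near 0.5, like knockdown cells given GFP. The wild-type wells should therefore give up to about twice the blank-subtracted signal of the mutant wells.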